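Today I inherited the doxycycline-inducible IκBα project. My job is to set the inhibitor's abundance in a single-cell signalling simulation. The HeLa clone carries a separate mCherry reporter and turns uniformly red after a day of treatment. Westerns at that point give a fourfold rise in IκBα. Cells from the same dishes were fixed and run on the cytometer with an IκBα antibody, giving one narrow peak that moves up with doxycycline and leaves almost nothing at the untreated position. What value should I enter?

Could fourfold be a blend of a few very high cells and many unchanged ones? That happens when a protein accumulates in only part of a culture, and uniform mCherry would not rule it out. But the cytometer measured IκBα directly, cell by cell, in the dishes that were blotted. A mixture would have left a second peak or a shoulder at baseline, whereas this peak moved as a whole. The lysate average therefore describes a typical cell. I'm entering four times baseline and starting the simulation.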